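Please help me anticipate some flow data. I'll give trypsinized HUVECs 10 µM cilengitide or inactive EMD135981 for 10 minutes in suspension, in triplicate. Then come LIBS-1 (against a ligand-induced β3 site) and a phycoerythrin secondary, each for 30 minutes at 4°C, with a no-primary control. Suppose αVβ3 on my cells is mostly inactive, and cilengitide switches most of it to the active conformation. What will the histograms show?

LIBS antibodies were characterised largely on platelets, which carry abundant αIIbβ3 and need no detachment. Transferring the assay to HUVECs requires enough intact β3 on the surface and an epitope that stays exposed during staining. The epitope belongs to the shared β3 subunit, and cultured HUVECs express ample αVβ3 for detection with phycoerythrin.

Harvesting is the first possible difficulty. Trypsin can damage surface proteins, and EDTA removes the divalent cations needed for ligand binding and can itself expose LIBS epitopes. To erase the difference, however, harvesting would have to destroy most of the receptor or leave it largely unable to respond. Brief trypsinisation generally leaves plenty of functional αVβ3, and the assumed switch from inactive to active already implies responsive receptors. Ordinary neutralisation and a buffer containing calcium and magnesium should suffice.

The second is reversal during staining, since cilengitide binds noncovalently. Most receptors would have to lose the drug and close before the antibody bound. With nanomolar affinity, a 10 µM dose and staining in the cold, that is unlikely, and bound LIBS-1 itself favours the open state. Keeping each peptide present during the primary incubation removes most of the remaining concern.

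The histograms should therefore show a clear rightward shift with cilengitide. The no-primary sample will mark background, and EMD135981-treated cells will lie at or modestly above it, reflecting the small active fraction and basal antibody binding. Cilengitide-treated cells should form a single brighter peak, plausibly several-fold higher in median fluorescence as a rough estimate, with some overlap of the tails. Two separate peaks are not expected, because each cell sums the signal from many receptors and all cells receive a saturating dose. The shift reports the ligand-induced conformation of β3, although the drug-occupied receptors will remain blocked from binding matrix.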